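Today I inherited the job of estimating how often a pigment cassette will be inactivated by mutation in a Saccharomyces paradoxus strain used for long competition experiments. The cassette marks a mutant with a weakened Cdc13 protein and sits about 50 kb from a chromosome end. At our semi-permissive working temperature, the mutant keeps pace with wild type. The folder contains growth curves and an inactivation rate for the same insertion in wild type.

I cannot reuse that rate on the strength of good growth. A few cells may resect past 70 kb, survive, and contribute most mutations because their DNA was temporarily single-stranded. My working estimate is fourfold higher at this position, falling to baseline around 90 kb.

That expectation rests on a single S. cerevisiae allele and arm, so I need to test it here. I will compare mutant and wild type with CAN1 placed at 50 kb or beyond 90 kb, using at least twelve cultures each. If the gradient holds, I will move the pigment cassette inward.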